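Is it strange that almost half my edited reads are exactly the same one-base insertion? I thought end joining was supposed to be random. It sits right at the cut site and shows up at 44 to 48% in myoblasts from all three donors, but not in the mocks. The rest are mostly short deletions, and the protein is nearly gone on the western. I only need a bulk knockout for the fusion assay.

No, that's normal. Cas9 repair depends strongly on local sequence, so a guide gives reproducible outcomes across donors. Cas9 sometimes leaves a one-base overhang that is filled in and ligated, duplicating the fourth base upstream of the PAM.

That insertion causes a frameshift, and with clean mocks and the protein nearly gone, your pools are ready for the fusion assay. When you set it up:

- Use early passages and plate at matched density, since confluence strongly affects fusion.
- Compare with a control guide in each donor, and confirm any phenotype with a second targeting guide if you can.
- Blot a spare well after differentiation, since a few unedited nuclei can supply protein to a shared myotube.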